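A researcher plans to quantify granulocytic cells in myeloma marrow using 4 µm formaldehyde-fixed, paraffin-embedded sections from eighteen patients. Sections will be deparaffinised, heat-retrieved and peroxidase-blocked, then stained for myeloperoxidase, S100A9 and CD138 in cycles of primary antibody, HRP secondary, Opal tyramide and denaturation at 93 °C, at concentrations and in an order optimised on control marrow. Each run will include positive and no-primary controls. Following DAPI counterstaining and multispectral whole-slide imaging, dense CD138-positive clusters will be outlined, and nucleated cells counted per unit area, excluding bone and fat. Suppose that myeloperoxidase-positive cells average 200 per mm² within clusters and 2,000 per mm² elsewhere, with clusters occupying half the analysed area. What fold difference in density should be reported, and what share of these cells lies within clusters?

The count depends on myeloperoxidase surviving each step equally inside and outside clusters. Fixation holds the protein in its cells, and sectioning leaves parts of those cells behind in both regions. Peroxidase blocking removes its enzymatic activity, while the antigen remains detectable. Tyramide then binds covalently near the antigen and stays when heating removes the antibodies.

Heavy CD138 staining could conceivably mask myeloid markers, since deposited tyramide can cover neighbouring epitopes. However, deposition is very local, and CD138 lies on plasma cell membranes whereas myeloperoxidase lies inside different cells. To create the whole difference, masking would have to hide nine in ten positive cells within clusters, which is implausible with optimised staining.

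At the counting step, crowding could assign some granulocyte signal to adjacent plasma cell nuclei. This could shift counts modestly, but hardly tenfold. Excluding bone and fat also prevents empty space from diluting either density.

The reported density should therefore be tenfold lower within clusters (200 versus 2,000 per mm²). An average square millimetre of analysed marrow contains 100 positive cells within clusters and 1,000 elsewhere, so clusters hold 100/1,100, or about 9%, of the myeloperoxidase-positive cells despite occupying half the area.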